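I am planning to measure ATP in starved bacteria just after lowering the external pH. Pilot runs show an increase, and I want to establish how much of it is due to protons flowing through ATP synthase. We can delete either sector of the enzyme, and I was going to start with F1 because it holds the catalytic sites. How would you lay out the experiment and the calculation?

Whole-cell ATP reflects every route that makes it, so a flat trace can mean either a missing synthase or a cell whose wider metabolism has stalled. A starved F1 deletion can suffer both. Meanwhile, an FO deletion with working metabolism may still gain ATP after acid. The evidence is limited and the causes are unsettled, so test your own strains.

Make and verify both deletions, then grow and starve them alongside wild type under matched conditions. From each starved suspension, treat one aliquot with acid, one with a mock addition and one with 5 mM glucose. Never skip the glucose, because it shows whether those very cells can make ATP without the synthase.

Working in ATP per biomass, calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock. A mutant far below wild type on glucose has an inconclusive acid trace. For one that responds normally, R(wild type) − R(mutant) after acid tentatively measures ATP needing the intact enzyme. List that mutant's own rise as unexplained. Without a qualifying mutant, leave the contribution unquantified.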